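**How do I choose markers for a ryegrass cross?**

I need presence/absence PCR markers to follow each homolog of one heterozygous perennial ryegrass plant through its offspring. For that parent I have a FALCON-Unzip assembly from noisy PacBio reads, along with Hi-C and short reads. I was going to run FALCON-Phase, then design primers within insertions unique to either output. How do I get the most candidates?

**Best answer:** Protect your insertions before designing primers. FALCON-Phase normally clips haplotigs to their aligned spans, which can silently delete megabases of your best targets. Change the placement script to give every placed haplotig a start of zero and an end equal to its length. Run Merqury on the input and on both phases combined; missing half-depth k-mers should hardly increase. Find candidates by aligning unzip-style haplotigs to the phased primary, as pseudohaplotypes mask hemizygous regions. Retained ends are not guaranteed correct placement, so check depth and breakpoint-spanning reads before ordering.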